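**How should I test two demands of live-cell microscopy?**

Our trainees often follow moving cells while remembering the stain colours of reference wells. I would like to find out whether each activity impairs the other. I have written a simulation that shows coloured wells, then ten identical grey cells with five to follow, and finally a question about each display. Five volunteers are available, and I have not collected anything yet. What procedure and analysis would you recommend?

The most useful change is to put wells and cells on one schedule. In your simulation, the colours must outlast the whole cell task. Volunteers may concentrate on the cells, so that memory takes all the damage and tracking misleadingly looks immune. Balancing difficulty or asking about cells first does not cure this.

Open each trial with about 1.2 seconds of coloured wells and ringed target cells on the same screen. Next, drop the rings, blank the wells to white without moving them, and let the cells wander for several seconds. Maintain gaps of at least 2.5 degrees between all objects.

End with a joint test screen, on which one cell is ringed and the wells regain their colours. Make the cell a target on 50% of trials, and substitute one new colour on 50%. Only once that screen is up should the program pick a question at random. Never collect the other answer, because responding once can spoil a second response. For baselines, reuse these displays and tell people to disregard either wells or cells.

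Before the main sessions, find each volunteer's 70% level for cell speed and for number of wells. Allow about 100 trials per task, half spread broadly and half near threshold. Practice should bring them to around 75%, leaving little slack to absorb interference.

Gather about 250 answers per volunteer in each of the four task-by-load conditions. Fit each person's data by logistic regression, including task, load and the interaction. For either task, the cost is ln[s/(1−s)] − ln[d/(1−d)], where s and d are single and dual accuracy.

Check for ceiling performance and for individuals who contradict the average, as the supporting evidence is limited. A one-sided loss should make you suspect timing or priority. Losses on both sides show mutual interference, without telling you whether it occurs during encoding or later.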